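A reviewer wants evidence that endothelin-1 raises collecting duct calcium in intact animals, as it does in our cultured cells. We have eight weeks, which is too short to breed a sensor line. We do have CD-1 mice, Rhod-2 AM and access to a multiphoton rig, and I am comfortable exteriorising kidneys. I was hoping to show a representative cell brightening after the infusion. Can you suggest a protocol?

Spend your first sessions learning to load by micropuncture. The easy alternative, depositing dye under the capsule, gives handsome proximal tubules and next to no collecting duct signal, even when an export blocker is included.

Dissolve the dye in DMSO and bring it to a trial concentration of 100–200 µM in saline. Inject a filterable green tracer intravenously and aim a sharp pipette at the surface segments that fill late. Infuse gently into the lumen or surrounding interstitium, repositioning deeper if the capsule lifts. Repeat at several spots. Thirty minutes later, look for branched, cobblestone tubules with preserved flow and more cytoplasmic fluorescence than their uninjected counterparts.

One brightening cell will not answer the reviewer, because cells in freely flowing ducts can spike about threefold with no stimulus added. Show complete 1 Hz traces, with as much time before endothelin as after. Normalise to the troughs after subtracting background, and report changes in mean level and spike frequency for endothelin and vehicle mice, one value per animal. Follow duct diameter for signs of altered flow, and close with local ATP as a positive control. Long recordings are unvalidated, so confirm stability over your intended duration first.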